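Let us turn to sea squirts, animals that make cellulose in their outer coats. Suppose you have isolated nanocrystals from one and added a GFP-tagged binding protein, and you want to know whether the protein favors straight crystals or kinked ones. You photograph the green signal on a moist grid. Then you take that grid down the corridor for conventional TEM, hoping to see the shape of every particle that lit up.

What happens between those pictures? The water has to leave, and as it retreats, it can pull crystals into heaps. You could credit the glow to the wrong particle. Dry them first, and much of the glow disappears. So suspend them in warm gelatin, about 1% final, then cool, apply and blot. Capture fluorescence promptly, and do TEM after drying, with no rewetting. The gelatin pins them apart, protects the signal, and lets their outlines show. For sea squirt material this needs checking, so make sure neighboring particles keep their arrangement.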